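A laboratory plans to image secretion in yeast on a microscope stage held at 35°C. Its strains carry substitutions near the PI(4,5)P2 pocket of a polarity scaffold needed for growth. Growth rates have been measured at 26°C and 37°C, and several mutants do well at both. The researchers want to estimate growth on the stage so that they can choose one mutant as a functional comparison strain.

Start with a simple model in which growth requires enough lipid-bound scaffold. The bound amount is B = P × L/(L + K), where P is folded protein, L is available lipid, and K is the dissociation constant.

Heating a mutant may lower P or raise K, reducing B. Heating also raises L, increasing B. If the damage comes first and the lipid catches up later, B can drop below the growth threshold and then climb back. Adequate values at 26°C and 37°C therefore set no lower bound at 35°C, and interpolation could select a comparison strain that fails on the stage.

It follows that the middle must be measured before any shortlist is made. Spot every mutant alongside wild type at verified temperatures of 26, 30, 35, and 37°C, using the exact constructs to be imaged. Score at two days, repeat any reversal, and choose a strain that matches wild type at the stage's measured temperature.

Such reversals are documented for few alleles, and lipid compensation remains unproven. The direct measurement is valid whatever the mechanism.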